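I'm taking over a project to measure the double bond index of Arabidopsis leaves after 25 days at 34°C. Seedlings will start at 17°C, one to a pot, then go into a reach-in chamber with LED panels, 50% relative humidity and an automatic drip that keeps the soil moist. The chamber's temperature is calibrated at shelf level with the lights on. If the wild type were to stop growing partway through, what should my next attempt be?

Anyone's first thought would be that the shelf is hotter than the display says, but calibration under the lights takes care of that.

What I haven't accounted for is that heating changes more than temperature. Air's capacity for water rises steeply as it warms, so a moderate-sounding humidity becomes severely drying. Something that must replace its losses through a limited supply line can then run short beside a full reservoir.

The drip keeps my reservoir full, but seedling roots are a small supply line. At 34°C and 50%, I calculate a vapor pressure deficit of about 2.7 kPa, well over twice that of an ordinary 22°C room at 60%. A stall would probably be water stress, though that explanation is an inference. If I blamed heat and dropped to 30°C, I'd lose the part of the lipid response that we most want.

So I'll keep 34°C and change the air. Potted Arabidopsis grown for weeks above about 32°C needs at least 80% humidity, and can then manage even 36°C vegetatively. I'll install a humidifier, confirm 80% or more at rosette height, and recheck the temperature afterwards. Since the threshold comes from just one laboratory, I'll first compare wild-type trays at 50% and 80%. The humid one should keep adding leaves, and if so I'll hold that setting until harvest.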